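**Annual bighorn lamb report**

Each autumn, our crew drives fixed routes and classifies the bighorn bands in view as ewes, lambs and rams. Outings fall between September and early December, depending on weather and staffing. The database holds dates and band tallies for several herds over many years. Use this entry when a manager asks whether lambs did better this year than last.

1. Compare the survey dates first, and never assume that the later count is conservative. Observed ratios can rise while young are dying, possibly because mothers join visible bands late. Fixed routes and crews cannot prevent that.

2. Fit ratio = intercept + b × day of year + c × year to the database, with a random intercept for herd. The evidence for a seasonal rise is observational and comes from caribou, so we need our own slope. Fit growing and declining periods separately, since the rise may be much stronger during growth.

3. Plot survey date against year. If outings have slipped steadily later, the model cannot separate timing from a real trend.

4. Pick a reference day within the sampled dates, and calculate adjusted ratio = observed ratio − b × (survey day − reference day). This puts both years on the same footing.

5. Recalculate at both confidence limits of b, even when it is nonsignificant, and include sampling error. An uncertain slope can still matter over two months.

6. If timing and sampling error could cover the difference, write that a change in survival is not established.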